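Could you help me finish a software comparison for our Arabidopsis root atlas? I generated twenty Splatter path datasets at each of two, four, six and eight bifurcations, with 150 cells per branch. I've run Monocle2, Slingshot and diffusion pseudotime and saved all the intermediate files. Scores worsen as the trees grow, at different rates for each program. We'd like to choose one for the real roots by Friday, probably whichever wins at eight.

The eight-bifurcation trees may be your least trustworthy test. As Splatter adds paths, more of them land beside non-adjacent segments, so the winner there may simply tolerate accidental overlap best. Here is my plan.

Start by auditing the saved files. Find each cell's nearest neighbours, then divide the number of links between branches with no common branchpoint by the total number of links. Nobody has validated this measure, so compare it with plots coloured by true branch. Run it on normalized counts and every embedding. High values throughout implicate the simulation, while one bad embedding calls for trying more dimensions.

Next, graph that proportion across your four sizes, and graph scores against it within each size. Keep sizes with little overlap for the headline comparison and move the others to a supplement.

Score branch assignments by normalized mutual information. Score ordering along the longest true trajectory as (concordant pairs − discordant pairs)/(their sum).

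Finally, generate PROSSTT trees, also with 150 cells per branch, and audit them identically. Choose a program whose lead survives on clean trees from both sources.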